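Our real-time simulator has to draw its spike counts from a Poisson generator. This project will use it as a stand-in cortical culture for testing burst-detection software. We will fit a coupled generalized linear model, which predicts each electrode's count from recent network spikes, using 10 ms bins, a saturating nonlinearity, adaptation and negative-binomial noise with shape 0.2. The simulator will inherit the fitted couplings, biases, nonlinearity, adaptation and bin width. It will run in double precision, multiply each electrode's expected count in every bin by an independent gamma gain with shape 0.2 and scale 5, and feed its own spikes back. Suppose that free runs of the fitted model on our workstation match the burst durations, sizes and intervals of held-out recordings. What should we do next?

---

A Poisson count whose mean is multiplied by a gamma variable follows a negative-binomial distribution, so the first question is whether your parameters give the right one. Shape 0.2 and scale 5 give a gain with mean one and variance five. For an expected count m, the output therefore has mean m and variance m plus five times m squared. The whole distribution, including its zeros and long tail, is the negative binomial with shape 0.2 that you are fitting.

Feedback could magnify even a slight mismatch, since a few extra spikes can ignite a burst. Here, though, the gain is drawn independently for each electrode and bin, and the couplings, biases, nonlinearity, adaptation and bin width all carry over. Given the same history, both systems assign the same probabilities to the next bin. Repeating that argument bin by bin gives the same distribution of entire spike trains, leaving no systematic discrepancy for the loop to enlarge.

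Saturation does not strictly cap the counts, because the gain multiplies the expected count afterwards and will occasionally exceed ten. However, the fitted model produces those same large counts just as often, and its free runs already include their effects on excitation and adaptation. Rounding is similarly harmless. Double-precision errors are around one part in ten quadrillion, vastly below the sampling noise, and although one could eventually change an individual trajectory, it would not measurably shift burst statistics.

A model can also predict the next bin well from recorded history, yet run away or fall silent when fed its own spikes. Your supposition addresses this directly, since free runs match the durations, sizes and intervals of bursts in held-out recordings.

Given that match, I am very confident the simulator will reproduce the fitted model's bursting, and the Poisson generator costs you nothing in fidelity. Implement it with the gamma gain as you have described, and move on to testing your burst-detection software.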